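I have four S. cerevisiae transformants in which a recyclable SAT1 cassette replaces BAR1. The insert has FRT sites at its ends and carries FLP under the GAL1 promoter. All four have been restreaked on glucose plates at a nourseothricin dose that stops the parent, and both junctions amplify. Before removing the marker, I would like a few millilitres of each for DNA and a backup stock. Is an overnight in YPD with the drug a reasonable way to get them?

Your FLP is under GAL1 control, and glucose represses that promoter tightly in S. cerevisiae. The recombinase should therefore stay off in YPD, so go ahead with the selective overnight.

The flipper that needs different handling uses the Candida albicans MAL2 promoter, which is leaky in this yeast even on glucose. Cells carrying that version grow poorly in nourseothricin broth, probably through continual marker loss, and are kept on YPD agar with 10 or 75 µg/mL nourseothricin instead. There is no reason to carry that precaution over to your construct.

Inoculate a single colony of each clone into 5 mL of YPD containing 2% glucose and your working drug concentration. Include a tube of the parent to confirm that the dose also selects in liquid. Shake at 30 °C overnight, mix 0.5 mL of each transformant culture with 0.5 mL of 30% glycerol, and store at −80 °C. Spin down the remainder for DNA. Keep the cells away from galactose until you want excision, and omit the drug at that point.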